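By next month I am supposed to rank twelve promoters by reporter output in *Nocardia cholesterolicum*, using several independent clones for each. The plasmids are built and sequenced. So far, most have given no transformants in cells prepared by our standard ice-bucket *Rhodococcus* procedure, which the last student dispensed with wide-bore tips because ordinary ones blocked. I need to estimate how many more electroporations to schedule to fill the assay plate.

Before multiplying electroporations, I should ask why those tips blocked. This species can aggregate when washed cold and then yield few transformants. Scaling up would waste plasmid and could still leave promoters unranked.

My next batch gets three water washes and one 10% glycerol wash at room temperature, with ice reserved for the completed suspension. I will look for lumps throughout and use the cells immediately. The evidence is too thin to predict the gain, so I will first try one plasmid on equally dense, equally chilled cells washed each way, then schedule from the better yield.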